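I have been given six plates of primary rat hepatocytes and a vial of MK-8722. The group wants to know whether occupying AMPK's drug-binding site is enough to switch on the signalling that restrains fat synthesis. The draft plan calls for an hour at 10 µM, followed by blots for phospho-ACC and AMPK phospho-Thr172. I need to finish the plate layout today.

My claim concerns direct binding, so that dose worries me. At 10 µM, MK-8722 can impair respiration, raising AMP and activating AMPK by a second route. Even at a few micromolar, roughly half the Thr172 response may depend on AMP. I will run 0.1 to 10 µM and keep the lowest dose that phosphorylates ACC strongly while Thr172 stays near baseline. I expect 1 µM or less, although hepatocytes may differ from the few cell types characterised. A darkening Thr172 band will be my warning of stress, though it cannot prove it.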